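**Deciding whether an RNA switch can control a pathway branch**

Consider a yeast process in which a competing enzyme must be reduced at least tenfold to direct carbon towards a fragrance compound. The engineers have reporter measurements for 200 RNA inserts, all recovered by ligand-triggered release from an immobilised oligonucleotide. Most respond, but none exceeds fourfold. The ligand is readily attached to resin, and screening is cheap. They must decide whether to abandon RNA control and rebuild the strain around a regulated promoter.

Such measurements come from RNAs that passed two tests in Capture-SELEX: they hybridised through a docking sequence, and they let go when ligand arrived. The second test enriches switches. The first excludes aptamers that use the docking sequence in their own fold, whatever their strength. Fourfold is therefore the best among the sampled survivors, and the library may hold better.

Before redesigning the strain, select the original library separately on ligand-coupled resin for about ten rounds. Move rounds six, eight and ten into the reporter, presort for expression, and calculate each clone's ratio of normalised fluorescence without ligand to that with ligand.

Expect most ratios to lie near one, since binding seldom brings regulation. The decision rests on the outliers, so sample the late pools deeply. Detecting a frequency f with 95% probability requires about 3/f clones, or 1,500 for one in 500.

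Confirm outliers by retransformation, vary their closing stems, and only then apply the tenfold requirement. Support for this route is slender, so tune the best capture clone alongside them as a benchmark.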